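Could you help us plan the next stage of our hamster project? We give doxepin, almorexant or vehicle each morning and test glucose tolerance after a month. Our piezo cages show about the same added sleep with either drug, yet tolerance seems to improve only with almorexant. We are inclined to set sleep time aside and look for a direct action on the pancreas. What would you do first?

I would check the sleep match first. Doxepin may leave hamsters awake but still and breathing evenly, which piezo can mistake for sleep, so your almorexant animals may really be sleeping longer.

1. Implant a subset for EEG/EMG and give each treatment, including vehicle, at your usual dose and hour. Balance the order and allow washout.
2. Compare the drugs on EEG total and NREM sleep.
3. Require confidence intervals that rule out a sizeable fraction of the gain, or else retune the doses by EEG.

Keep duration among your hypotheses until that test passes.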